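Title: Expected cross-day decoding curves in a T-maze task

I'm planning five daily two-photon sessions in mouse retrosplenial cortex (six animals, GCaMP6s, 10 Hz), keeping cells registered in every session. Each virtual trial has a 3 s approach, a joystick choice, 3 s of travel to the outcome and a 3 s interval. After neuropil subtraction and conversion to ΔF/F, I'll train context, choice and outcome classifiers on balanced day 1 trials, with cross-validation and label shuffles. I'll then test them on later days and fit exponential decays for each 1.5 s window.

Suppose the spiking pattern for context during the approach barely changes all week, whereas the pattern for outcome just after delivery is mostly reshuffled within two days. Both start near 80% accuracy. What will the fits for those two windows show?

The classifiers see fluorescence, so the first consideration is whether GCaMP6s could carry a stable signal into an unstable window, or the reverse. Its transients rise within a few tenths of a second and decay over roughly one to two seconds. A 1.5 s window therefore captures its own spikes along with a tail from the preceding phase. To change the comparison, that tail would have to predict the decoded label well enough to supply much of the 80% accuracy.

During the approach, the tail comes from the previous trial. It has largely faded over the 3 s interval and, with contexts in random order, says nothing about the current context. Just after delivery, the tail comes from travel and carries context and choice information, but with trial types balanced, neither variable alone predicts outcome. Cells encoding their conjunction or anticipating reward could leave a small residual, although nothing given suggests that it would rival the response to delivery. Smearing should thus blur neighboring windows within a trial without transferring stability from context to outcome.

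Daily differences in focus, baseline and registration could also weaken a fixed classifier even when spiking is unchanged. With the same tracked cells and ΔF/F signals in both windows, this should cost perhaps a few percentage points in each, well short of the roughly 30 points that complete reshuffling would remove. The matched starting accuracies also give neither curve a ceiling advantage.

The fits should therefore recover the supposed contrast. Context during the approach will stay near 80%, perhaps slipping into the upper 70s, with a time constant much longer than the recording and best reported as a lower bound. Outcome after delivery will fall most of the way to chance by day 3, with a time constant of roughly one to two days or less when fitted as a decay toward the shuffled level.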